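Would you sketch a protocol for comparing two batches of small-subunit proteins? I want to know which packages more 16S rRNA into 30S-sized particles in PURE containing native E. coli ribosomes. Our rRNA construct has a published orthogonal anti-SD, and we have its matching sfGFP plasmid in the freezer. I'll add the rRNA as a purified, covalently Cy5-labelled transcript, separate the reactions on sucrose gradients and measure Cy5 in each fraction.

Use your existing construct and run the gradients as planned.

The choice of orthogonal pair matters when a translated reporter is the evidence for new subunits. In that assay, people need to measure how much native ribosomes read the reporter, because results in PURE differ between labs, from no detectable leak to about 10% of normal expression. Your signal comes from dye attached to the RNA you add. Native ribosomes carry no Cy5 and cannot make any by translating a message, however they initiate.

1. Divide one PURE master mix between the two protein batches, with three reactions for each. Use the same protein concentration throughout, starting at 0.5 µM of each protein.

2. Add an equal amount of labelled transcript to every tube and incubate them together at 37 °C for your usual assembly time.

3. Chill the reactions and layer them onto 10–30% sucrose gradients in your standard subunit-separation buffer. Include the usual free-transcript and native-30S markers on parallel gradients to locate the peaks.

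4. Centrifuge in the cold, using your rotor's settings for resolving 30S from 50S.

5. Collect equal-volume fractions while recording absorbance, then read Cy5 in each fraction with the same instrument settings.

6. Subtract the buffer background. For each gradient, add up the Cy5 in the 30S window and divide by the total Cy5 recovered. Use the same window for both batches.

7. Average the three values for each batch and compare the difference with the spread among replicates.

That ratio is the share of recovered transcript in 30S-sized particles, which is the quantity you want. Take forward the protein batch with the higher share.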